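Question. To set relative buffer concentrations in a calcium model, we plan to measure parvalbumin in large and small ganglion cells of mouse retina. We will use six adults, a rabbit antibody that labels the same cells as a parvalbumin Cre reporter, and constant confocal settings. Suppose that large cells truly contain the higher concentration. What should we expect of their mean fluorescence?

Model answer. Labeling of the wrong cells is the obvious concern, but the match to the reporter answers it.

The prediction also requires that a given concentration yield the same signal in different kinds of cell. Wherever detection depends on a probe reaching and binding its target, the target's surroundings may change that yield, and showing that the right cells light up does not test it.

The large cells could therefore look brighter, similar or dimmer. They can stain weakly with one rabbit parvalbumin antibody and strongly with a chicken one, although both match the reporter. The evidence is limited to that pair, the cause is unknown, and neither is established as correct. If our antibody underdetects the protein in large cells, the model could give the least buffer to the cells that have most.

We cannot read even the order of concentrations from one specific antibody. Before setting parameters, we should co-stain with an antibody from another host, ideally against a different epitope, and measure both within masks drawn from an independent marker. The contrast between large and small cells should have the same direction and a similar size with each. If it does not, we should seek mass spectrometry of sorted cells instead of averaging the signals.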